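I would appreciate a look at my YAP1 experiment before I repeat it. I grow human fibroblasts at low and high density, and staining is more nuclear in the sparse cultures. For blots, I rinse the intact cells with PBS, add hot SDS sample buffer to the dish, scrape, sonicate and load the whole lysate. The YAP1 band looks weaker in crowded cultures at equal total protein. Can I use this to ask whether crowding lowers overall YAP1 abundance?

YAP1 binds chromatin indirectly and can slip into the soluble fraction once cells are opened. That misleads people when they separate and wash a pellet and treat what remains as the bound pool. You load the whole lysate, so YAP1 reaches the gel whether or not it stays on DNA. Your usual method is right, and crosslinking would add nothing.

1. Seed at least three independent sets of cultures. Match the medium and time since feeding, because serum affects YAP1.
2. Rinse quickly with PBS and drain well. The membranes are still intact at this stage.
3. Add hot SDS sample buffer, scrape thoroughly, and collect everything.
4. Sonicate until the lysate is no longer viscous, then heat with reducing agent.
5. Measure protein with an assay compatible with your buffer, and load equal amounts. Include a dilution series to establish the linear range.
6. Transfer, stain the membrane for total protein, and probe with a validated antibody that recognizes YAP1 regardless of phosphorylation.
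7. Divide each YAP1 signal by its lane's total protein signal. Calculate the dense-to-sparse ratio within each replicate and report the spread.

A reproducible decrease means that YAP1 makes up less of the total protein in crowded cultures. Your staining addresses the separate question of where it sits.

Should you later want a blot of nuclear versus cytoplasmic YAP1, begin with ordinary fractionation, which generally follows such shifts. Some labs see substantial leakage and others do not, for unexplained reasons, so check those fractions against your coverslips. If nuclear staining comes with a mostly soluble band, or you move on to harshly washed chromatin, treat intact cells with the cleavable crosslinker DSP first. It can keep YAP1 with chromatin while 6 M guanidine clears most background, including actin, though you should verify that beside an untreated dish. For the present abundance question, repeat the experiment as planned.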